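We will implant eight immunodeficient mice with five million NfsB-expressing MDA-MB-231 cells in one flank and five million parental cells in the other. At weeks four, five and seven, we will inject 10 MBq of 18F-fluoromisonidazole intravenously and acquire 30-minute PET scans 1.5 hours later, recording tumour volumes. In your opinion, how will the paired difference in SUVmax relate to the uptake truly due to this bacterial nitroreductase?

Mammalian reductases also trap fluoromisonidazole, so could they mimic or conceal NfsB activity? They would have to differ substantially between flanks or produce an overwhelming background. Both tumours derive from one cell line and share a blood tracer supply, so their endogenous contributions should be similar. That trapping is also largely confined to hypoxic cells, whereas NfsB works in oxygenated tissue too, and tracer doses will not saturate binding. The recorded volumes will show whether the pairs remain comparable as they grow.

For similarly sized tumours, the paired SUVmax difference should therefore be a good approximation of the extra peak uptake due to NfsB, with the parental tumour accounting for background.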